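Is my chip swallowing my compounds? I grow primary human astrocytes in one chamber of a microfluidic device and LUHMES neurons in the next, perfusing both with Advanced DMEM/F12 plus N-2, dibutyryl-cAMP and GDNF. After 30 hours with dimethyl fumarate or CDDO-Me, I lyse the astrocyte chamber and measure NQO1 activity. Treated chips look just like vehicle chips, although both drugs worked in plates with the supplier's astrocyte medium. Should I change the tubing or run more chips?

Test the perfusion medium in an ordinary plate first. Advanced DMEM/F12-based neuronal medium can switch on astrocytic Nrf2 so strongly that these drugs give about 1-fold induction even when delivered perfectly. Your vehicle chips would share that high baseline, so more chips would only repeat the result.

Seed astrocytes alone at the chip's density in supplier's medium, your perfusate and Neurobasal/B-27, matching the time spent on the chip. Add vehicle or 10 nM CDDO-Me for 30 hours, and dilute lysates into the linear range. Compare each vehicle with the supplier's-medium vehicle, then each treated group with its own vehicle.

If the perfusate raises the first ratio and flattens the second, you have reproduced the failure without tubing. Verify Nrf2 dependence using Nrf2 and non-targeting siRNAs, and swap the base. Leaving out cAMP or GDNF is unlikely to help, because the rise needs neither. If induction survives in the perfusate, investigate drug loss.

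Neurobasal/B-27 is the best first choice, but its limited support comes from astrocytes alone with 20 mM added KCl. Confirm differentiation and induction on the chip before scaling up.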